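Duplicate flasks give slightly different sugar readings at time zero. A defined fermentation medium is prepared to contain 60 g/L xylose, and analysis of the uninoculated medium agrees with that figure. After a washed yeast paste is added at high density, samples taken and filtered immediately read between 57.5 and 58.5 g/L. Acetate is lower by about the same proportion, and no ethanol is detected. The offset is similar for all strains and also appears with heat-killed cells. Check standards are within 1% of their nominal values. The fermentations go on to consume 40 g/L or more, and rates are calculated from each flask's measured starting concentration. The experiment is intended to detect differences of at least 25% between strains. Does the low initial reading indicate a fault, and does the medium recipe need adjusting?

No, there is no fault, and the recipe doesn't need adjusting. The readings are what you'd expect from dilution by the yeast paste, which carries water both between and inside the cells.

A fall from 60 g/L to between 57.5 and 58.5 g/L is about 2.5 to 4%, equivalent to roughly 25 to 45 mL of extra water per liter. Acetate falling in proportion points to the same cause, while the heat-killed cells and absence of ethanol argue against consumption. Small differences in paste wetness or amount, together with analytical scatter, account for the duplicates.

Keep calculating from each flask's measured starting concentration, which already accounts for the dilution. The remaining uncertainty is small against 40 g/L consumed and won't obscure a 25% difference between strains. In the methods, give 60 g/L as the concentration before inoculation along with the measured starting range, and carry on as planned.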